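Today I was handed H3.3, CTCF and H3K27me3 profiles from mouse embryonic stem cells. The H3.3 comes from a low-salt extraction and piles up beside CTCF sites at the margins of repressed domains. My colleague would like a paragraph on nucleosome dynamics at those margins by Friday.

I need new-histone labeling from these cells before assigning any direction to turnover. At fly dCTCF boundaries, H3.3 is high where labeling is locally low, even though the two agree at GAGA factor sites. That comes from one fly line, so I cannot assume that mouse behaves either way.

I will compare labeling under the peak with its flanks, allow for occupancy and analyze CTCF sites elsewhere separately. If no labeling data are available by Friday, my paragraph will say that H3.3 is enriched and turnover remains undetermined.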